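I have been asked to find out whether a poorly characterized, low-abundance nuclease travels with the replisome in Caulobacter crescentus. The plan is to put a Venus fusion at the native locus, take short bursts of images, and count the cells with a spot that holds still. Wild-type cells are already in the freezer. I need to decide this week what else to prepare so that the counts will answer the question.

First I should build a strain that makes Venus alone from the nuclease's own transcription and translation signals, by deleting the nuclease coding sequence from the fusion. That will be my baseline. The wild type covers autofluorescence, but it cannot show what expressing a fluorophore adds.

In growing E. coli, that addition can be large. Free Venus from the rep or recG promoter leaves about 30% of cells with a seemingly fixed focus, whereas fewer than 1% of untagged cells have one. I can't borrow that figure, since it is unproven for Caulobacter and labs don't all get the same result. The new strain is how I check ours.

I also need fusion cells that aren't replicating. Washed stationary-phase cells are my starting point, once I confirm that replication stops in this species. I'll verify that the fusion and control are similarly bright, hold the imaging settings constant, and score coded files from at least three experiments.

I will place the nuclease at forks only if the growing fusion clears both controls by more than the scatter between replicates.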